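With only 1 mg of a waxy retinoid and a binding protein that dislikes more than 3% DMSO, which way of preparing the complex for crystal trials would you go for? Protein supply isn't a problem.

I'd add the retinoid to dilute protein, then concentrate the complex. This uses your plentiful protein to capture the ligand before it aggregates, and keeps DMSO well below 3%.

- Dissolve the whole milligram in its original vial, since weighing out wax wastes it. For a molecular weight near 300, about 165 µL of dry DMSO gives 20 mM. Store small aliquots at −80 °C, ideally under argon.
- Dilute the protein to about 20 µM and add two to three equivalents of ligand in small portions with gentle mixing. For 10 mL, that is 20 to 30 µL of stock and at most 0.3% DMSO, so you have enough for five or more preparations.
- Incubate for a few hours or overnight at 4 °C, then spin out any precipitate.
- Concentrate to your usual crystallization level, or 10 to 20 mg/mL as a first try. Spin again and set trays that day, using both a broad screen and any known apo condition, with seeds if available.

Work under dim red or yellow light and wrap tubes and trays in foil, because many retinoids isomerize and oxidize readily. Use glass for the stock to limit losses to plastic.

Check loading with a UV-visible spectrum before and after concentrating. Many retinoids absorb around 325 to 380 nm, and a steady ratio of that band to 280 nm, especially after desalting a small sample, supports binding. If loading is poor, the pocket may contain lipid from expression, so delipidate the protein and repeat.

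The alternatives suit particular situations:

- An ethanol stock is useful if even a little DMSO causes trouble. Keep the final ethanol around 1 to 2%.
- Direct addition to concentrated protein, at up to 2% DMSO, is useful for topping up a weak binder, though precipitation is likelier.
- Soaking uses the least compound if you already have apo crystals with an accessible pocket, but buried retinoid sites often fill poorly.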